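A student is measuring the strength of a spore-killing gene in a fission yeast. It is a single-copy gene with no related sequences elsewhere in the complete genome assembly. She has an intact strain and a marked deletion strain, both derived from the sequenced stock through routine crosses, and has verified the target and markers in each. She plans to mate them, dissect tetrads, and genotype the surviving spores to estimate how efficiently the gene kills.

**Question 1. When does verifying only the target and markers leave a drive test open to a newly converted suppressor?**

It does so when the driver has paralogs, as wtf genes do. Gene conversion during an ordinary cross can copy driver sequence into a relative, which then protects the spores inheriting it and pulls transmission toward 50%. In that setting, the closest paralogs, especially antidote-only ones, should be sequenced in both actual parents.

**Question 2. Does this student need that step?**

No, she does not. Her gene has no relatives in the genome, so no paralog exists to acquire its sequence. Her checks are appropriate, and she can set up the cross.

**Question 3. How should she analyze it?**

She should calculate T, the fraction of surviving spores with the intact gene, and compare it with 50%. If carriers survive normally and a fraction k of noncarriers die, T = 1/(2 − k), so k = 2 − 1/T. The tetrads provide a direct check, because the dead spores should mostly be those inferred to carry the deletion.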